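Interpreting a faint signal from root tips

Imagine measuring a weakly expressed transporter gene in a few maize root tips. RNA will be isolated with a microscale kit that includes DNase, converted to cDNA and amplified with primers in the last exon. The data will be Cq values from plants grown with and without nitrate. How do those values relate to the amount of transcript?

A Cq reflects every amplifiable template in the well. With C copies of cDNA and G surviving genome equivalents, a single-copy target starts from C + G templates. DNase need not make G zero: small zebrafish embryo preparations retain DNA after the RNAqueous Micro digest, and some after a second, while the RNeasy Plus Micro column leaves hardly any. Kit rankings in roots are unestablished, so measure the carryover.

Omitting reverse transcription removes C. A gene assay then has G templates and may miss them when G is small. A repeat with n amplifiable copies has nG, so at equal, near-perfect efficiency it appears about log₂(n) cycles earlier.

Therefore, assay 2 ng of RNA without reverse transcription for both a maize gene and a multicopy repeat. Use primers that amplify genomic DNA, a water blank and a genomic DNA control that must come up.

If the gene amplifies or the repeat is strong, first try a Heat&Run digest and retest, changing kits if the signal persists. A weak repeat alone makes digestion optional. When neither exceeds water, go on to compare the nitrate treatments.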